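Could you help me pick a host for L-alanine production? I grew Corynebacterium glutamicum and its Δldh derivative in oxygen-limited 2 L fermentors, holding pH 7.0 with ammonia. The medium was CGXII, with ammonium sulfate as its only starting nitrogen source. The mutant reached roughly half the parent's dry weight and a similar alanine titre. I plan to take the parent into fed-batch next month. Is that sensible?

Keep the mutant for now, because it makes about twice the alanine per gram of cells. Its poor growth may depend on your medium. Making less acid draws in less ammonia, and omitting urea removes a source of both nitrogen and CO2.

Before blaming NAD+ regeneration, run both strains in replicate with and without 5 g/L filter-sterilised urea, keeping the ammonium sulfate and oxygen supply unchanged. Urea can restore Δldh growth, although the mechanism is unproven and alanine producers need their own check. If growth recovers, compare both in fed-batch with urea, choosing on titre, yield and volumetric productivity.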